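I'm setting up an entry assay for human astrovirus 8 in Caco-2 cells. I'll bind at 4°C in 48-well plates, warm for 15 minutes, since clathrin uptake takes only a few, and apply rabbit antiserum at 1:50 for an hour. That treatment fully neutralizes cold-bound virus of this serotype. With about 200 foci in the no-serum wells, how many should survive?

A serotype mismatch is the first thing many would query, but your serum neutralizes this virus completely.

What catches my eye is a textbook rate standing in for an assay's rate. The time needed to become resistant to a treatment depends partly on the treatment, and can greatly exceed the physical step it supposedly marks.

You are equating clathrin uptake with resistance to serum. I suspect you will get far fewer than 100 foci, and might mistake that for poor entry. Astrovirus 1 needs about two hours for half-escape from serum, despite half-releasing its genome in about 43 minutes, for reasons not established.

That doesn't fix a number for serotype 8, and some viruses are quick: metapneumovirus passes halfway within ten minutes. Only a curve with your virus, cells and serum will tell. Sample at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes, extending if counts still climb, and adopt the time that gives half the no-serum count.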